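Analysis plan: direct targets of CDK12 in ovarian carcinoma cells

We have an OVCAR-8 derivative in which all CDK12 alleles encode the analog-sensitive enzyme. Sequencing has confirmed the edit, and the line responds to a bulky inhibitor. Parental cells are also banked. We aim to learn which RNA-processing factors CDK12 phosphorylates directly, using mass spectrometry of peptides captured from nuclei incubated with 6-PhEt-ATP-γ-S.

The usual first choice would be to label the knock-in as it stands. However, an inhibitor-responsive line can label so faintly that most recoverable sites are missed, including those on RNA polymerase II.

We will therefore introduce additional tagged CDK12-AS into this line. Work will proceed once immunoblotting shows raised expression and cyclin K co-immunoprecipitates with the tag. A severalfold gain is plausible but thinly supported, so thiophosphate ester blots of alkylated aliquots will compare both lines and the controls. Supplementation will be omitted only if endogenous labeling is strong, specific and recovers known substrates.

Each of three replicates will contain about 1 mg of nuclear protein. Accepted sites must occur in all three and in neither negative control (parental nuclei with analog, and supplemented nuclei with ordinary ATP). The polymerase's noncanonical C-terminal repeats will be our positive control, since trypsin cannot cut the consensus repeats.

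To address overexpression artifacts, we will compare candidates with phosphoproteomes after CDK12 or combined CDK12/13 inhibition at endogenous levels, then test priority factors with purified kinase. Undetected proteins will remain unclassified.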